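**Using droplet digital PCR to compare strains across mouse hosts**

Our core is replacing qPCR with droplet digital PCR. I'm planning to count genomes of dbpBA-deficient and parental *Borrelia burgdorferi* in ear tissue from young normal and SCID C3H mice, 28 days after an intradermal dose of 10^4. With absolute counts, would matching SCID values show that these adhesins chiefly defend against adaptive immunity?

**Top answer:** Giving every mouse one dose is customary, but it can erase the strain difference in SCID mice, and better counting cannot recover a gap that isn't in the tissue. This mutant ties with its parent in SCID mice near 10^4 and drops behind near 10^3, though that pattern hasn't been rigorously confirmed.

Test both strains at both doses in a few SCID mice first. Seek consistent parent infection with distinctly fewer mutant genomes. Keep 10^4 if both doses deliver that, take 10^3 if only it does, and otherwise edge toward the parent's infectious threshold before interpreting a tie.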